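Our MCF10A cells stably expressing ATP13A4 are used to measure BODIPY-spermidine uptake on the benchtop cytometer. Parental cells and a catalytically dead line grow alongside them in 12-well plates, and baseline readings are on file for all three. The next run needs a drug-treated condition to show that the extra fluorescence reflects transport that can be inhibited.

Fluorescence probably builds through endocytosis followed by pumping into the cytosol. Benzyl viologen may target a cell-specific upstream step, which could explain why it inhibits native uptake elsewhere yet can spare these overexpressers.

1. Pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone) (MGBG) instead, because it competes for uptake.
2. Add 1 µM probe for two hours, wash and read promptly, since prolonged MGBG exposure harms overexpressers.
3. Compare each line with vehicle, because evidence is limited. Only cells overexpressing active ATP13A4 should dim appreciably.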